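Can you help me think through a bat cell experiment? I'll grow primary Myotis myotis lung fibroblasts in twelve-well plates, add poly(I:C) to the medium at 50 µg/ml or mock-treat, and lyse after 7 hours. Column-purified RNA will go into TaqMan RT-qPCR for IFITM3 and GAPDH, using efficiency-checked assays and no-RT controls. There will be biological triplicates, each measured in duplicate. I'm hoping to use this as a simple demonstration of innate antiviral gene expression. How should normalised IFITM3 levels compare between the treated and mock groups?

Your readout depends on enough poly(I:C) reaching a sensor early enough. Without transfection, little enters the cytosol, so you are relying mainly on endosomal TLR3, which primary fibroblasts commonly express. Roughly, 1 ml gives you 50 µg over 200,000 cells, or 250 pg each. Even 0.1% uptake would supply around 200,000 kilobase-length duplexes per cell. Poor delivery would have to be extreme to erase the response, and secreted interferon also recruits neighbouring cells. Transfection might give more induction, but you don't need the maximum.

Timing could also limit the size. Uptake and interferon production take roughly two to four hours, leaving three to five for IFITM3 transcripts to accumulate. That may precede the peak, and appreciable basal IFITM3 will restrain the fold change, but it should be long enough to see a rise. GAPDH is unlikely to shift comparably in that time.

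You should expect higher GAPDH-normalised IFITM3 in treated cells than in mocks, with a rough estimate of a few-fold, or a ΔCt lower by one to three cycles. The plan is suitable as it stands for demonstrating inducible antiviral gene expression.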